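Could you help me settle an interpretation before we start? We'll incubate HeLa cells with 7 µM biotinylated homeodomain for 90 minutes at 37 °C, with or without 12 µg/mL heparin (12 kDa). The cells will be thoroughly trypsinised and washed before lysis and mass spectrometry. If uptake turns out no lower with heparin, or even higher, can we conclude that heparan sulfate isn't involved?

Most people would first ask about protein stuck to the outside of the cells, but your trypsin step deals with that. I'm more interested in how few competitor molecules you have, each able to grip several proteins. A sparse, multivalent partner can knit proteins into masses that are themselves taken up.

You have 1 µM chains, each holding perhaps three homeodomains, against 7 µM protein. Entry of complexes could hide or outweigh any competition, and you would discard a dependence that is real.

So no, you couldn't conclude that. Long heparin chains can raise homeodomain uptake severalfold when protein is in excess, probably because cells endocytose the aggregates. Whether yours will do so needs testing, since results vary between labs and small doses can also inhibit. Run 0, 3, 12, 28, 84 and 120 µg/mL, treating the last two as your competition controls. If you see a rise, look for particles by light scattering, repeat at 4 °C against chilled protein alone, and try a 20-sugar fragment. Particles, inhibition in the cold and no boost from the fragment would together point to aggregate endocytosis. Then test heparan sulfate dependence directly with heparinase-treated cells.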